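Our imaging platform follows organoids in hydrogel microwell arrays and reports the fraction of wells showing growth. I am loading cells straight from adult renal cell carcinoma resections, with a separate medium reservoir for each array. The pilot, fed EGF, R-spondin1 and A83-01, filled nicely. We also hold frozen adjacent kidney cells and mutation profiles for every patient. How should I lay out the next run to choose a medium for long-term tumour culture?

A microwell scores positive whenever something in it forms an organoid, and a resection supplies normal tubular cells along with cancer cells. Your instrument adds both together, so maximising occupancy can reward a medium that grows the wrong population.

Load tumour and adjacent kidney onto separate arrays at the same density, using several patients. Give each a fully supplemented condition and conditions missing one ingredient apiece. On day 14, calculate organoids formed without the ingredient divided by organoids formed with everything, within each sample. Look for a tumour value close to one paired with a clearly lower normal value.

Expect R-spondin1 and A83-01 to fit that pattern, and start your ongoing tumour cultures without them. Expect EGF to be necessary, and supply 50 ng/mL. Let these measurements overrule the mutation profiles, as VHL loss seldom frees a tumour from added EGF.

Review the images for cystic change, then try the omissions together through several passages. Separate arrays cannot show how strongly a mixture will be enriched, so monitor tumour mutations and copy number during expansion.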